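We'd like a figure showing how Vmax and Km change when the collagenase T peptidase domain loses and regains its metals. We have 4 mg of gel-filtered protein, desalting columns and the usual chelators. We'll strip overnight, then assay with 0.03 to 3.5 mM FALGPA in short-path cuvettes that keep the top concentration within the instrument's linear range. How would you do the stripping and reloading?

Substrate absorbance often spoils such curves, but your short light path takes care of that. I'd concentrate on the fact that one batch of protein must both lose its function and get it back. Two treatments can look equally convincing on the way down while only one leaves a site fit for reuse, so inhibition alone is a poor basis for choosing.

Among your chelators, 1,10-phenanthroline will seem the mildest because it spares calcium. With this domain, though, 10 mM overnight can permanently remove around half the activity, whichever of the two metals you return, singly or together. It may distort the zinc ligands, but that remains a hypothesis. Your reloaded curve would lie on top of the stripped one.

I would use EDTA, because its inactivation can be reversed. Results from other groups are mixed, so spend a little protein confirming the difference before committing the rest.

Incubate with 10 mM EDTA overnight at 4 °C, with a mock alongside. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, and dilute to 0.1 mg/ml. Give both samples no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes, then assay in matching buffers, normalizing to mock with both. Only the pair should give a clear rescue, about fourfold in Vmax with little change in Km. The stripped enzyme will still be noticeably active, so for your lowest curve, put 1 mM EDTA in the assay instead of stripping again.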